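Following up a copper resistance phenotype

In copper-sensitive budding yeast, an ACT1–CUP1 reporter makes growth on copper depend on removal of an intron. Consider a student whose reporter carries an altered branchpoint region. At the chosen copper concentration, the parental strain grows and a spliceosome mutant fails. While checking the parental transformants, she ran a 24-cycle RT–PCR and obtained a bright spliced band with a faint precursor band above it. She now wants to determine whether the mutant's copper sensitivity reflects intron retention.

Before carrying a reporter from plates to gels, consider its output in wild type. Growth can require less product than a gel can display. When a reporter barely splices even in wild type, both strains yield mainly precursor, and the gel understates their difference. Such cases call for a graded reporter series and a stronger construct for the molecular assay.

Here, the parental strain already yields a bright, predominant spliced band from the very reporter used on copper. A reduction would be readily visible. The student should therefore use that reporter for the ordinary side-by-side comparison.

1. Grow at least three independent transformants per strain to the same density. Select for the plasmid, but omit the added copper so that the mutant is not sampled while dying.
2. Extract RNA, treat it with DNase and reverse-transcribe equal amounts. Prepare matching samples without reverse transcriptase to reveal contaminating DNA.
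3. Amplify with reporter-specific primers in the flanking exons. Start from the established conditions, and check a few cycle numbers to stay below the plateau. Include a water blank and an efficiently spliced reporter as a detection control.
4. Resolve all samples on one gel and subtract background from each band. With an intercalating stain, divide each intensity by product length.
5. Calculate the spliced fraction as S/(S + U), where S and U are the corrected spliced and unspliced signals. Compare strains across replicates, treating the values as semiquantitative because shorter products often amplify more readily.

A lower spliced fraction in the mutant supports intron retention as the explanation for its copper sensitivity. If both strains show similarly abundant spliced RNA, the result is informative, since the assay plainly detects that RNA. The student should then examine other explanations, including reporter translation and copper handling.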